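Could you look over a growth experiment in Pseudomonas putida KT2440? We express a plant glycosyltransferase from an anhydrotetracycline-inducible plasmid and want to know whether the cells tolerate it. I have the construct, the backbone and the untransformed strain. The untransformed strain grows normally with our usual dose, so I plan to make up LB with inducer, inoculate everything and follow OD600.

Let the cells grow before you induce them. In E. coli, anhydrotetracycline given at inoculation can hold back cells carrying only a tet backbone, even when untransformed cells are fine. If that happens in your host, a slow backbone control could conceal the enzyme's effect. Waiting until OD600 0.5 can avoid this in E. coli, but the evidence is narrow and may not apply to P. putida.

First induce the backbone alone at OD600 0.1, 0.25 and 0.5, each beside a solvent control. Choose the earliest density that leaves growth unchanged, since later induction can miss mild effects. If none does, reduce the dose and verify that the enzyme is still produced.

Then grow three independent cultures per strain from 0.05 to that density, omitting antibiotic for untransformed cells. Split each into inducer and solvent flasks, and read every 30 minutes for four hours, diluting dense samples.

Calculate doublings as log2(two-hour OD / induction OD), and subtract solvent doublings from induced doublings. A more negative difference for the enzyme than for the backbone indicates inhibition.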